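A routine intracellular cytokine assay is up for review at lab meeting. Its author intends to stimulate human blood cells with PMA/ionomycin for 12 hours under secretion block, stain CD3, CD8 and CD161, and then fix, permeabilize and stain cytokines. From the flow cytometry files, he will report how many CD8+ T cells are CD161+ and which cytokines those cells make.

First, try anti-CD161 both before fixation and after permeabilization, on stimulated and unstimulated cells from the same donor. The planned stimulation reduces surface CD161 positivity, so a negative cell may not have started that way. The later stain detects more positives, but support for it is too sparse to skip this check. Retain surface staining if stimulation leaves its frequency intact. If there is a loss, adopt the later stain provided it lessens that loss without lighting up a normally negative population, and label the result surface plus intracellular CD161. Failing that, count CD161+ cells before stimulation.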